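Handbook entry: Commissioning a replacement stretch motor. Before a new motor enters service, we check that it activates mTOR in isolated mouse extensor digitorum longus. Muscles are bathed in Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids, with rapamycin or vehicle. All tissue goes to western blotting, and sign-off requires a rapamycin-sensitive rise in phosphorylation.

This buffer becomes a concern when protein synthesis is measured, because it can hide a stretch response that high-glucose DMEM supports. Sign-off depends only on phosphorylation, for which the buffer is adequate, so use it as usual.

1. Set each muscle to optimal length, near 13.5 mN passive tension, so that all start alike. Maintain 37 °C and 95% O₂/5% CO₂ to keep the tissue viable.
2. Allow 30 minutes of equilibration with 150 nM rapamycin or vehicle, giving the drug time to enter. Replace each solution half-hourly to keep conditions steady.
3. Deliver 90 minutes of intermittent 15% stretch. Include resting muscles under both treatments, because inhibitors can shift the baseline.
4. Probe p70S6K Thr389 and 4E-BP1 Ser64. Avoid relying on S6 phosphorylation, which still responds under rapamycin.
5. Report total 4E-BP1 separately, since a decline inflates the phospho-to-total ratio.
6. Approve the motor if stretch raises both markers and rapamycin abolishes those responses, as this demonstrates mTOR activation.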